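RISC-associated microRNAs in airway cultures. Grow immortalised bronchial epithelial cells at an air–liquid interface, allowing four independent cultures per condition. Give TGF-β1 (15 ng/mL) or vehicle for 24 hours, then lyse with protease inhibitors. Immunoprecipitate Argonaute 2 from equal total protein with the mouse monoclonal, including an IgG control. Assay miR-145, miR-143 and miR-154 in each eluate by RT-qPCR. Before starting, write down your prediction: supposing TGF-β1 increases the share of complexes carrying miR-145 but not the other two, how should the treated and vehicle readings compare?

The straightforward prediction is that TGF-β1 eluates will contain more miR-145 than vehicle eluates, while miR-143 and miR-154 stay about the same. A doubling of miR-145 would bring its Ct down by roughly one cycle, and a fourfold rise by roughly two. Each microRNA being compared should be well above its IgG background.

Equal total protein does not guarantee equal Argonaute 2, however. If treatment raised its abundance, or the beads recovered more of it, miR-145 could rise without occupying a greater share of complexes. Poorer recovery could likewise hide a real increase.

To undo the prediction, though, that difference would have to act on miR-145 alone. The antibody captures Argonaute 2 essentially regardless of which guide it carries, and all three microRNAs are measured in the same eluate. Recovering twice as much protein would lower all three Ct values by about one cycle and leave the gaps between them unchanged. Since the shares of miR-143 and miR-154 are constant under our supposition, they track recovery, and comparing miR-145 with them cancels it out.

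The prediction therefore holds. Across the four cultures per condition, expect miR-145 to be enriched relative to both miR-143 and miR-154 after TGF-β1, with the ratio between those two unchanged.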